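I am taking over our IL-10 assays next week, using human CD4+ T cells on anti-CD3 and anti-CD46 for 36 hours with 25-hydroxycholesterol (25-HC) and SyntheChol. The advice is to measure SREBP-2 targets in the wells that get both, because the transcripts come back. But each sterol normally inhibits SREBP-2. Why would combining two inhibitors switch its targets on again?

The cause is unsettled. Cholesterol may hinder 25-HC's action on SREBP-2, or the supplement or its carrier may keep 25-HC outside the cells. Either way, the transcripts do recover with IL-10 in this system, so rescue alone cannot tell me that cholesterol was limiting or intermediates dispensable.

I will measure LDLR, HMGCS1, FDFT1 and DHCR7 against 18S in donor-matched vehicle, single-sterol and combined wells, normalising to vehicle. Since I expect recovery, I will also schedule 25-HC with cholesterol-free carrier, and atorvastatin with and without cholesterol.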